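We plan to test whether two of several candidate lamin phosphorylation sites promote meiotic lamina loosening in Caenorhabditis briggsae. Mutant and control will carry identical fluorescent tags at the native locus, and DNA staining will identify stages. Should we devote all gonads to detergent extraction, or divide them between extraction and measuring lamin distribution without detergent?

Transgene overexpression is no concern with native-locus tags. The difficulty is that a partial change faces one powerful treatment, which can push weakened and normal systems to the same endpoint. Warm detergent, for example, dissolves membrane raft proteins whether they are held loosely or tightly. Here the untouched sites might permit full extraction, falsely clearing the mutated pair.

In C. elegans, a two-site mutant extracts much like wild type yet largely lacks lamin's normal inward shift. In your species this is only a suspicion, so divide the gonads and check.

1. Image single equatorial planes of unextracted nuclei.
2. Calculate background-subtracted rim-to-interior ratios, then each gonad's transition-zone mean over its mitotic mean.
3. Confirm that wild type gives a value below 1.
4. Compare genotypes in both assays, treating a rise toward 1 as evidence of a contribution even if extraction is unchanged.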